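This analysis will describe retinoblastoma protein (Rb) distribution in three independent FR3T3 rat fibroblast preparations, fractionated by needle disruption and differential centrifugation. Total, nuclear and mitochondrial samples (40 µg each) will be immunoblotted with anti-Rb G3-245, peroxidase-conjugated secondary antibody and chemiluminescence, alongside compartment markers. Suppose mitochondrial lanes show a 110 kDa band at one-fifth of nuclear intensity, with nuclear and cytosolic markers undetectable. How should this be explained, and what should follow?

We see light wherever antibody binds, so let's ask what could give this band if mitochondria held no Rb.

We could have nuclear carryover. At equal loading, however, roughly a fifth of the mitochondrial sample would need to be nuclear protein, which any reasonably sensitive nuclear marker would reveal. Needle disruption generally spares nuclei, and the absent cytosolic marker also argues against trapped soluble material.

We could instead have a cross-reacting mitochondrial protein, which clean markers would not exclude. But G3-245 is a well-established Rb monoclonal, and the impostor would need both to bind substantially and to migrate at Rb's position. That is possible but unlikely. Without Rb, we would expect an essentially blank lane at 110 kDa.

Our best reading is therefore a real pool of Rb associated with the mitochondrial fraction. Its abundance is roughly one-fifth of the nuclear level per microgram, assuming unsaturated exposures, and we need total fraction yields to calculate its share of cellular Rb. Next we would confirm it with a second epitope or Rb depletion, check that it follows mitochondria through a density gradient, and use protease protection, with and without detergent, to ask whether it lies on the surface or inside.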